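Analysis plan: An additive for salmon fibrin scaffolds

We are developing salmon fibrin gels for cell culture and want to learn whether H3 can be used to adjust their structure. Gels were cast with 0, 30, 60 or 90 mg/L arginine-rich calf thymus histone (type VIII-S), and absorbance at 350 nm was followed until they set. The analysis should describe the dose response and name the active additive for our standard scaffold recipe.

Specify the additive as mixed core histones, giving the dose in mg/L and the lot number. H3 is probably a small part of type VIII-S, with H4 and H2 variants supplying the bulk, so someone following a recipe that said "H3" could make a different gel. Test recombinant H3 separately before claiming any role for it. Composition data are sparse, so characterize each incoming lot by LC-MS/MS, backed by electrophoresis or immunoblotting. Matching cloudiness or fiber width cannot certify a lot, because neither responds consistently enough to identify the fraction.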